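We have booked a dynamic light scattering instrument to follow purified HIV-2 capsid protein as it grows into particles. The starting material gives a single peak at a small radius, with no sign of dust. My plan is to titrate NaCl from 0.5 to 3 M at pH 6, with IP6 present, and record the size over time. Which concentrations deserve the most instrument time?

Spend that time on 1 M potassium glutamate. HIV-2 capsid assembly depends on the anion, so your entire NaCl series will probably show no particles, while glutamate acts within minutes. Buffer with 50 mM HEPES at pH 7.0 for cones and tubes, as pH 6 favors spheres. Include 1 mM IP6, add protein last to 200 µM and measure promptly at 37 °C, correcting for viscosity. Because other groups report varying outcomes, retain one NaCl cuvette for comparison and verify the products by electron microscopy.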